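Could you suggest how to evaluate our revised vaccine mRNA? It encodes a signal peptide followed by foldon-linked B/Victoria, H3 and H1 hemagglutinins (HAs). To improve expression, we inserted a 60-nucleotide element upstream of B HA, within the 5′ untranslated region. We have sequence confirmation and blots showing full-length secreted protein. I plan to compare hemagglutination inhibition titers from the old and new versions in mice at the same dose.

Go ahead with that comparison. Upstream additions are a concern when they put a protein domain ahead of B HA, which can blunt its response despite intervening foldons. Your element is untranslated, so the protein is unchanged and B still directly follows the signal peptide. Nothing needs rearranging.

Randomize the mice, match formulation and schedule, and assay all three strains. For each, take the new version's mean log2 titer minus the old version's, and raise 2 to that difference. Report this ratio with its confidence interval as the effect of your revision.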